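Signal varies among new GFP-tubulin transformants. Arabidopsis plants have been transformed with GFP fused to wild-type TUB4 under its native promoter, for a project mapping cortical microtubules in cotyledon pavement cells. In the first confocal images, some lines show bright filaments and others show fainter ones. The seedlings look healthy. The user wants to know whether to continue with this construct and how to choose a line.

Continue with the construct and select a line in the usual way. Wild-type GFP-TUB4 causes trouble when the target is the root, where it remains cytosolic in line after line and a Thr166-to-alanine substitution is used to promote incorporation. This project images cotyledons. The wild-type fusion labels aerial tissues well, so there is no reason to mutate it. Differences in brightness are normal among independent insertions.

1. Confirm from the plasmid record that GFP is joined in frame to the N-terminus of full-length TUB4. About 1.5 kb of native upstream sequence is enough, and a cDNA without a special linker is suitable.
2. Image pavement cells from about ten independent lines at the same age and with the same settings. Focus just beneath the outer cell surface, where the cortical array lies.
3. Keep lines with distinct filaments over a low cytosolic background. Set faint lines aside. Do not move to 35S for extra brightness, because it reduces seedling growth and survival with this fusion.
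4. Measure labelling by drawing a line across a cell and dividing the number of intersecting filaments by the line's length. Place lines by a consistent rule, since pavement cells are irregular in shape.
5. Verify that intensity peaks match an independent microtubule label. If an array looks unexpectedly sparse, antibody staining will show whether microtubules are missing or merely unlabelled.
6. Grow the shortlisted lines next to untransformed plants. Compare cotyledon shape, and check root elongation, skewing and cell-file twisting, because microtubule markers sometimes cause helical growth. These growth checks do not require root fluorescence.

Once a line passes, collect its seed and begin mapping. Diffuse GFP in its roots is expected and is no reason to reject it for cotyledon work.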